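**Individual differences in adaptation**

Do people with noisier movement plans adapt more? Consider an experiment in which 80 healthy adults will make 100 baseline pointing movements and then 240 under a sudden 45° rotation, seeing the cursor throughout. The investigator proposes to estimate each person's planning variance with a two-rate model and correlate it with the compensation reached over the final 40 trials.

Before correlating anything, allow planning variance to change across trials. Keep s² for the slow state and use s² + κ²(m² + P) for the fast state, fitting κ. The fast state's mean m and variance P must be propagated from the model and schedule, without conditioning on observed movements.

The customary constant-noise model misses the growth of residual variance during learning. If noise really scales with the fast state, a constant fit with equal planning variances overstates execution variance and understates fast planning variance, the very predictor under study. Even the scaled fit leaves planning variance too low.

Next, compare predicted and observed group averages of residual variance and lag-one autocovariance in 21-trial moving windows. AIC cannot clearly distinguish scaled planning noise from error-dependent execution noise, but the former predicts rising autocovariance at onset and the latter a fall.

Expect both curves to rise. This leaves open whether the fast state or recent error drives the noise, since both are large early. When you see that pattern, fit both scalings and report whether the correlation survives each.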